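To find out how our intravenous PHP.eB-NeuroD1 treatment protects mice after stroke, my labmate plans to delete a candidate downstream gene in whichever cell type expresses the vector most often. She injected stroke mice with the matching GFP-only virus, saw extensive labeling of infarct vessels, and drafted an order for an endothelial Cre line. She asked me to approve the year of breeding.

Hold the order until you have mapped the therapeutic vector itself. Even with identical capsid and promoter, cargo can change which cells express it: GFP alone can fill injured vessels while NeuroD1-GFP appears mainly in neurons. Give stroke mice the real construct at the intended dose, route and time, alongside injured and healthy reporter controls. Count labeled cell types around days 3 and 7 and at endpoint, checking dark vessels for cargo RNA before excluding them. The evidence for this shift is limited, so choose the line from your own counts.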